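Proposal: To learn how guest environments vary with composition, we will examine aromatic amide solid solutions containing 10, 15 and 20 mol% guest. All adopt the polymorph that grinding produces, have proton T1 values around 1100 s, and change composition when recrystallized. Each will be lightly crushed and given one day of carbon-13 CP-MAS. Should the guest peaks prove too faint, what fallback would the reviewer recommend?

Review: All three measurements rely on repetition, yet each repeat requires a lengthy pause. Under those conditions extra time is a poor remedy, because doubling signal-to-noise costs four times as long. You will collect about sixty scans per sample. The most dilute guest will suffer worst, and a minor environment sinking into noise could be mistaken for a real dependence on composition.

Make solvent-free paramagnetic doping your fallback. Gentle handling may seem safer, but a form that grinding itself produces may well withstand hard milling with copper(II) chloride, which can cut T1 to roughly 1 s. Spin diffusion to copper is probably responsible. Don't reject the idea on a diffusion estimate, which depends on the square of a guessed domain radius and can be far too pessimistic.

Ball-mill a portion of each solid dry with 1.6 mol% anhydrous CuCl2 for 30 minutes at 30 Hz, treating these as starting settings. Compare powder patterns before and after, especially the peak positions, which track guest content. If they change, mill fresh material more gently. Then measure each T1. Where recovery remains slow, try more milling or copper and recheck structure and linewidths. At a T1 of 1 s, use a 1.3 s delay and budget 13 hours for 36,000 scans.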